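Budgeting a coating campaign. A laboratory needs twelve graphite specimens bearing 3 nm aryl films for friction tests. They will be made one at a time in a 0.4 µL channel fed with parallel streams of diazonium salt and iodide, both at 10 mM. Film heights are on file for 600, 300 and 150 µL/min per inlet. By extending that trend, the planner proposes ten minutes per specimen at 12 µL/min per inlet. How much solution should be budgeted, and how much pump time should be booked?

A budget is only as sound as its growth conditions, and this trend cannot safely be extended. Iodine forms alongside the aryl radicals and traps them. Given longer to accumulate, it apparently outweighs the benefit of better mixing, so thickness passes through a maximum as flow decreases. The proposed setting holds liquid in the channel for one second and could produce twelve monolayers, each a third of the required height.

Settle the flow first. Total flow equals volume divided by residence time, so a provisional 0.2 seconds requires 120 µL/min, or 60 per inlet. Since this optimum is poorly established, coat pilots at 30, 60 and 120 per inlet for equal times. Compare atomic force microscopy step heights at the same location, and adopt the flow at the peak.

Then obtain the remaining height through duration, allowing roughly two hours for 3 nm. At 60 µL/min, each specimen consumes 7.2 mL of each solution. Twelve therefore need about 86 mL of each and 24 pump hours, plus pilots and priming. Verify one full-length specimen before committing.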